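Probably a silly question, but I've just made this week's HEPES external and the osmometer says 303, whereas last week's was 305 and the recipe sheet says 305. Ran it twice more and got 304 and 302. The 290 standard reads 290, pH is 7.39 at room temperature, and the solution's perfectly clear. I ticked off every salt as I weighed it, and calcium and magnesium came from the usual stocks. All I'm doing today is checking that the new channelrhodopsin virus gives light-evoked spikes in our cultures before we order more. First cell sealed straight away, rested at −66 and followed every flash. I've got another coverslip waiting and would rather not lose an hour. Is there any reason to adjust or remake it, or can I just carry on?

Carry on, there's no reason to adjust or remake it. Your three readings average 303, less than 1% below the recipe value, and the 2 mOsm difference is the same size as the spread between your repeats. That is ordinary variation from making up the volume and taking the measurement. The standard and pH are both right, and your first cell is behaving well.

Write 303 on the bottle and put the next coverslip on. Since you're deciding on an order, note the light intensity, pulse duration, days since infection and rough fraction of fluorescent cells, so you have something to compare the next lot of virus against.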